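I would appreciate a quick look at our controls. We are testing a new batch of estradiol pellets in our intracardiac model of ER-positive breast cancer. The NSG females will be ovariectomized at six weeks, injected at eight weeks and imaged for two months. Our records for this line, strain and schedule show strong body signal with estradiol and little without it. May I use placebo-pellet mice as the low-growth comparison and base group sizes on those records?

A hasty review would predict heavy systemic disease in your placebo group and have you order mice you do not need. That prediction belongs to hosts older than about a year, which can support ER-positive metastases in body and brain without estradiol, even with their ovaries removed. Rates borrowed from young animals then underestimate disease. Your mice will finish at about four months old, and your records come from the same age, so proceed as proposed.

Randomize animals to estradiol or placebo, and calculate group sizes from the variation in your recorded log body signals and the smallest difference you need to detect. Add your normal allowance for surgical and injection losses. Image weekly with consistent luciferin timing, and compare growth curves above tumor-free background. Measure the head separately, since some brain lesions can arise even in young unsupplemented mice. Keep your established humane endpoints, and weigh uteri at necropsy to confirm hormone delivery. Stronger growth with the pellets can be read as an estradiol effect in these hosts.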